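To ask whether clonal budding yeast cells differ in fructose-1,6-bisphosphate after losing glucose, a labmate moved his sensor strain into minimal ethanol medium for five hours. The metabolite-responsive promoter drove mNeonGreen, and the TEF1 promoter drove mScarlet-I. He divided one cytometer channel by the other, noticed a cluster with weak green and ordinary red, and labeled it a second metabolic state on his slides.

Weak green with ordinary red should first suggest low intracellular pH. This shift leaves a fraction of cells very acidic, which quenches mNeonGreen and largely spares mScarlet-I, however close their quoted pKa values appear. The cluster needs no change in transcription to explain it.

He should rebuild the sensor around mScarlet-I, retest its response, and score unbudded singlets as red height/forward-scatter height. A constitutive red strain given the same shift should stay unimodal by that score. The metabolic interpretation deserves consideration only if the sensor's difference survives.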